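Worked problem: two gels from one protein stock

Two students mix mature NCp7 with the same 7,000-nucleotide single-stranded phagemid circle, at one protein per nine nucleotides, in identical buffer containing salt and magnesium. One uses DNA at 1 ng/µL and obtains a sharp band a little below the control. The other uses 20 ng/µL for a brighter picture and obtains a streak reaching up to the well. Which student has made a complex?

Both have. The tempting answer credits only the streak, on the assumption that protein always slows DNA. Yet a single-stranded circle is a floppy coil, and near-saturating NCp7 collapses it into a particle that passes through agarose more quickly. The sharp band is the expected signature of individual complexes. The streak suggests that such particles have gone on to fuse.

The matching ratios conceal the important difference. Nucleotide concentration in µM is roughly three times DNA concentration in ng/µL. The first tube therefore holds 3 µM nucleotides and 0.33 µM protein, whereas the second holds 60 µM and 6.7 µM. Crowded particles meet and aggregate more often.

The second student should prepare a dilution series down to 1 ng/µL, holding the ratio fixed. Suitable conditions are pH 7.4, 100 mM NaCl and 1 mM magnesium for half an hour at 37 °C. The fast band should gain at the streak's expense. If smearing persists, check for excess protein, linearized template, or too little salt or magnesium. Atomic force microscopy can establish whether the dilute particles are separate and compact.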